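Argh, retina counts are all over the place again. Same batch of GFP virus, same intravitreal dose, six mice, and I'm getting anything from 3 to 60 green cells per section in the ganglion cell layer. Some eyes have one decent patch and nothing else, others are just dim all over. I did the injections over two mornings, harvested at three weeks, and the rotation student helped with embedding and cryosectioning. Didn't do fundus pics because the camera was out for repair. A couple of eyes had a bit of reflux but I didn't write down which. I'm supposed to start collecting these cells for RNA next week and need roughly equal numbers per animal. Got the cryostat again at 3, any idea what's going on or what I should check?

My best bet is uneven injection delivery, with section sampling exaggerating the spread.

- Reflux or a partly blocked needle would explain the uniformly dim eyes. Compare the two mornings too, especially if the virus was refrozen or left diluted overnight.
- A single patch suggests the tip nicked the retina or went subretinal, or that virus only crossed the inner limiting membrane near the injection site. Green photoreceptors or RPE beneath the patch point to subretinal delivery.
- Section position matters with patchy expression, since one eye could give both 3 and 60.
- Processing matters if the eyes were unfixed or poorly fixed, since soluble GFP can leak out within minutes of thawing. Ask the student how each was frozen and how long sections sat warm.

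At 3, take a good, a patchy and a dim eye, and collect about every tenth section, noting position relative to the optic nerve head. Keep the intervening sections RNase-free at -80°C. Image at one exposure and count cells per millimetre of ganglion cell layer. Big swings within an eye mean patchiness and sampling, while consistently low counts mean delivery or processing.

If the eyes are unfixed, barely warm a few adjacent sections onto precooled slides, keep them frozen, then go rapidly through 70%, 95% and 100% ethanol and xylene. This can preserve GFP somata in brain but is uncertain in retina, so compare with your usual handling before using it for capture.

Fix a few spare sections immediately and stain with anti-GFP overnight. Plenty of crisp cells means detection is the problem, whereas very few points to poor transduction, unless the GFP had already leaked.

Next week is still realistic for the better eyes. Set a common target from the weakest usable animal, perhaps 100 to 200 cells for a low-input kit, and vary the number of sections to reach it. Match retinal region where possible, and avoid needle damage because injury changes expression. Test RNA quality on a spare section first, and drop nearly empty eyes.

If that leaves too few animals, inject replacements now, since they need three weeks. Use about 1 µl with a little Fast Green, inject slowly, wait 30 to 60 seconds before withdrawing, and log reflux for each eye.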